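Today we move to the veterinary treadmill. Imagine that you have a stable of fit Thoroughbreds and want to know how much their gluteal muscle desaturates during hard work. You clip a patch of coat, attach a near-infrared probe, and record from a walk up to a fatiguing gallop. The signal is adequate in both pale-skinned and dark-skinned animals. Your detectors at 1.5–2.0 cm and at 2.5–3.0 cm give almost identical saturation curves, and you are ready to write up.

Before you do, think about where the light has been. It crossed pigment, which acts rather like sunglasses. Plot log amplitude against distance, and a thin absorber lowers the line while hardly tilting it. The instrument uses the tilt, so pigment mostly cancels.

Then the light entered fat. Even a fit animal can carry several millimetres, and both detector pairs sample it. If its resting saturation is close to muscle's, you notice nothing. During the gallop, the muscle gives up oxygen while the fat changes less. You can end up with two curves that agree beautifully and are both too shallow.

So how would you find out? First, measure the fat under the probe in every horse, for instance by ultrasound. Skip this, and you must say that its contribution is unknown.

Second, for each pair, add oxygenated and deoxygenated hemoglobin, with myoglobin included. Call that HbT. Saturation is one hundred times the oxygenated amount divided by HbT.

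Third, take the fall from walking to fatigue. Avoid a standing baseline, because simply moving may change tissue geometry and blood flow.

Fourth, subtract the short pair's HbT from the long pair's, divide by the short pair's, and multiply by one hundred. Muscle has more hemoglobin than fat, so a positive answer hints at layers.

Fifth, and this matters most, plot one point per horse and fit fall = a + b × thickness for each pair. Give b with its confidence interval. Does the line run downhill? Could sex or conditioning explain that? If the trend holds, your falls are probably attenuated, and comparisons between horses must allow for thickness. A level line from a handful of similar horses is inconclusive.

The evidence here is sparse and comes from human thighs, which is why horses need their own check. And without a reading from muscle alone, you cannot turn your line into a correction factor.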